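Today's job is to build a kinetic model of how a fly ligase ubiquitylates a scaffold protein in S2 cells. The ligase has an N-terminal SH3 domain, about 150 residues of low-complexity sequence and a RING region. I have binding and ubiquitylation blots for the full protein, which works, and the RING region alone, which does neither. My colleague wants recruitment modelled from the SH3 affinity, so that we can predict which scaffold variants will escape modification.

Every prediction would rest on recruitment requiring the SH3 domain. Yet the short construct lost two things, and the low-complexity sequence could be what holds the scaffold. Mutating a conserved SH3 residue would not resolve this, since a spoiled domain can interfere with an otherwise competent protein.

I need a construct that starts just after the predicted SH3 fold and carries all 150 intervening residues. I will ask for it to be run alongside full length, empty vector and an inactive RING mutant, with the last two revealing background from the cells' own ligases. Co-immunoprecipitation will report binding, and a tagged-ubiquitin pulldown probed for the scaffold will report modification.

Should both persist at similar protein levels, my model needs a recruitment route that bypasses SH3, even if SH3 can bind on its own. That would apply to these overexpression conditions, so endogenous levels would need their own test. Should they fail, I will want a second cut site and a self-ubiquitylation check before making SH3 binding obligatory. The variant predictions can wait until then.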